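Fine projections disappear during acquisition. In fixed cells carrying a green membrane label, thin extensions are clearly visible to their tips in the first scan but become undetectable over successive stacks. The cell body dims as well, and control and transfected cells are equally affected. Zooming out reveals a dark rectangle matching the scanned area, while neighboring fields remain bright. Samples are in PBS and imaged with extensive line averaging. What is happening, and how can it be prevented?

This is photobleaching, and the dark rectangle matching the scanned area is the giveaway. Thin projections vanish first because they contain so few fluorophores that a modest loss takes them below background. The structures themselves should still be there. PBS offers no protection, and heavy averaging multiplies the exposure, with each slice of a confocal stack also bleaching the planes above and below it.

The main fix is to use less light. Reduce line averaging to 1 or 2, start with the laser at around 0.5 to 2% and use the most sensitive detector available, raising the gain as needed. Opening the pinhole to 1.2 to 1.5 Airy units collects more signal for a small loss of sectioning. With a 1.4 NA objective, pixels of about 80 to 100 nm and z steps of 0.3 µm are enough for tracing. Find cells by transmitted light or another channel, set up on a cell you won't measure, and take one stack covering only the depth you need.

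An antifade mountant will also help. ProLong Diamond or Glass suits GFP, and should cure for at least a day. Curing media can flatten cells, so use a non-setting one such as SlowFade Diamond if height matters. If your label is a lipophilic dye, test a spare coverslip first, because glycerol-based media can make it redistribute. In that case you can stay in PBS and try adding 1 to 2 mM Trolox.

To check the new settings, take five consecutive stacks of a spare cell. Aim for tips that stay visible and no more than a few percent loss per stack. If the signal is still too weak, boost GFP with an antibody or nanobody carrying a stable dye such as Alexa Fluor 488, permeabilising gently, or move to a spinning disk.

From existing data, measure only first stacks, and treat even those cautiously, as bleaching during the stack can shorten apparent lengths.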